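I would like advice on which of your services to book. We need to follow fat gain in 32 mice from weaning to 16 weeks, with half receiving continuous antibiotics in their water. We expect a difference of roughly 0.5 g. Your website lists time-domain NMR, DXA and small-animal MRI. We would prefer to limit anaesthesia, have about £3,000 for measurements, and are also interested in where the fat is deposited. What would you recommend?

Book time-domain NMR to follow the mice, but make final depot weights your primary outcome. NMR takes about two minutes in awake mice and is usually cheapest for repeated measurements. However, it cannot locate fat, and can misread the contents of an enlarged germ-free caecum as fat, too variably to correct. Whether this happens with antibiotics is uncertain, but it could hide or mimic your 0.5 g difference.

1. Scan all 32 mice at weaning, before antibiotics start, and at 6, 8, 10, 13 and 16 weeks. Take duplicate readings at the same time of day, and weigh the mice weekly.

2. Allow about £2,400 for these 192 mouse visits. That requires a rate of £12.50 or less per visit, so get a quote including staff time and any VAT. If it is higher, drop time points before dropping mice.

3. At 16 weeks, remove and weigh the full caecum, then have a second, blinded person weigh the inguinal, gonadal, perirenal, mesenteric and brown fat. The remaining £600 can go towards dissection and liver triglyceride measurements.

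MRI is the better choice for distribution if the mice must stay alive or you need to know when it changes. It requires anaesthesia and considerable analysis, so your budget would probably cover only one session in a subset. I would choose DXA only if bone density also matters, as it needs anaesthesia and separates visceral from subcutaneous fat poorly.

Before booking, check that 0.5 g is detectable. Sixteen mice per group gives about 80% power only if the standard deviation between animals is around 0.5 g, and it is often larger by 16 weeks. Because the antibiotic is in shared water, the cage is your experimental unit. Eight cages of two per treatment are therefore better than four cages of four. Balance litter and sex, and analyse the whole trajectory with cage and mouse as random effects.

Finally, report fat in grams. Antibiotics can enlarge the caecum, inflating body weight and apparent lean mass and making percentage fat misleading. Before trusting the trajectories, plot final scanned fat against summed depot weight by group. Higher or more scattered readings in treated mice at the same depot weight suggest caecal interference.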